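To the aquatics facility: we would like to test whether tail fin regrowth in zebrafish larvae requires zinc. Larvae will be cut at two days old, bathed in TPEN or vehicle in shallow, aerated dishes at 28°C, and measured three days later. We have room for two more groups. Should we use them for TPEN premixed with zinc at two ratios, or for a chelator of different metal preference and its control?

Your conclusion depends on a drug changing only the thing it is known for. When it also reaches a neighbouring process, the measured difference contains both contributions. In neurons, blocking one type of calcium channel also quiets a coupled potassium channel, which distorts the result so much that calcium entry rises instead of falling.

Here the neighbour is copper. If regrowth needs it, zinc will look more important than it is. That is a suspicion in larvae, but your aerated dishes supply the necessary condition.

With oxygen present, TPEN pulls Cu(I) from even tight binding sites and holds it as Cu(II). Premixing with zinc stops this as well, so neither ratio could tell you which metal matters. Take the second option, using the permeant, Cu(I)-selective chelator PSP-2 and PSP-2 loaded with equimolar Cu(I). Pilot all treatments for survival over the full three days, and send pooled larvae for metal analysis, since we cannot assume uptake. Poor regrowth with free PSP-2, but normal regrowth with the loaded form, would implicate copper. Normal regrowth despite confirmed copper loss would strengthen the case for zinc, though it would not exclude iron or manganese.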